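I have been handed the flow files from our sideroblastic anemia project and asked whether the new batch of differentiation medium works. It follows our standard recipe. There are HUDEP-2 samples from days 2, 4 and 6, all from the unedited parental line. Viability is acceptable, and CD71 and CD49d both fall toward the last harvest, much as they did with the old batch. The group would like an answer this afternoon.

Most people would begin by reading the two falling markers as advancing maturation. Is there any reason I shouldn't? There would be if these cells were short of heme or loaded with iron, because both markers can then drop together while the nuclei stay immature. I would need cytospins before naming a direction. But every tube holds parental cells in our standard recipe, so that disturbance is absent. I will apply our usual gates, compare the late fractions between batches, and report that the new medium supports differentiation.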